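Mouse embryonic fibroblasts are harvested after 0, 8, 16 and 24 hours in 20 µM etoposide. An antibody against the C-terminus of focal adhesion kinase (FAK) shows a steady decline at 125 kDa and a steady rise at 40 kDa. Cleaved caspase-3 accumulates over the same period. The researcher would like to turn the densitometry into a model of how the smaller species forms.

Repeat the treatment in cells that cannot make full-length FAK before fitting any model. The reason follows from the sources of each band.

Let F be FAK and S the small species. With cleavage constant k, synthesis rates p and q, and other loss constants a and b:

dF/dt = p − (k + a)F

dS/dt = kF + q − bS

The term q exists because an internal promoter produces FAK-related non-kinase (FRNK), a roughly 40 kDa protein sharing FAK's C-terminus. Raising k lowers F and raises S. So does raising a and q together, which DNA damage can do even with k at zero. Neither the curves nor concurrent caspase activation separates these explanations.

Setting F to zero does, because it leaves dS/dt = q − bS. Use an upstream exon disruption that spares the internal transcription unit, verify that FAK is absent, and treat alongside wild-type cells. A band that still rises cannot be a FAK fragment.

Confirm its identity by RT-PCR for FRNK's unique first exon and by deleting the FRNK-specific noncoding region. If that removes the band while preserving FAK expression, model induction and FAK loss separately.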